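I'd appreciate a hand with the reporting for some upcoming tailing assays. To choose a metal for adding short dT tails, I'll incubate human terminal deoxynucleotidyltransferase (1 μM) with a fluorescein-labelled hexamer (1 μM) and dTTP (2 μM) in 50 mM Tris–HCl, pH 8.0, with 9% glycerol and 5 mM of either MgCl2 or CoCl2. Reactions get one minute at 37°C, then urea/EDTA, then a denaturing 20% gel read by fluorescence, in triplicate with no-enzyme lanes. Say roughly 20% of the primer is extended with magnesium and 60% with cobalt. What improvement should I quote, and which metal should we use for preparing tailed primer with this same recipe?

The measured quantity is the fraction of primer receiving at least one dT in one minute, so the comparison is 60/20, or threefold. One concern is that this endpoint compresses the difference in rates, because primer and dTTP are both being consumed. A simple first-order correction gives roughly 0.92 versus 0.22 per minute, about fourfold, and nucleotide depletion could widen that further. This matters for a kinetic claim, but the purpose here is yield from the same recipe, which the endpoint measures directly.

Cobalt can also quench fluorescein. However, EDTA chelates it, electrophoresis separates it from the DNA, and extended primer is expressed as a fraction of total signal within each lane. A false threefold advantage would require strongly selective dimming of the unextended band, which is implausible. With EDTA in excess over the 5 mM metal, the reaction also stops promptly.

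Finally, a more active enzyme might make tails too long, but 2 μM dTTP supplies only two residues per primer. At 60% extension, the mean tail cannot exceed about 3.3 residues, although the gel will show a distribution of lengths.

The appropriate report is that cobalt gave about threefold more extended primer than magnesium, 60% versus 20% or 40 percentage points more, after one minute at 37°C under these conditions. This should be described as a yield improvement. CoCl2 is the metal to use for this recipe, with purification if the remaining 40% of untailed primer would interfere downstream.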